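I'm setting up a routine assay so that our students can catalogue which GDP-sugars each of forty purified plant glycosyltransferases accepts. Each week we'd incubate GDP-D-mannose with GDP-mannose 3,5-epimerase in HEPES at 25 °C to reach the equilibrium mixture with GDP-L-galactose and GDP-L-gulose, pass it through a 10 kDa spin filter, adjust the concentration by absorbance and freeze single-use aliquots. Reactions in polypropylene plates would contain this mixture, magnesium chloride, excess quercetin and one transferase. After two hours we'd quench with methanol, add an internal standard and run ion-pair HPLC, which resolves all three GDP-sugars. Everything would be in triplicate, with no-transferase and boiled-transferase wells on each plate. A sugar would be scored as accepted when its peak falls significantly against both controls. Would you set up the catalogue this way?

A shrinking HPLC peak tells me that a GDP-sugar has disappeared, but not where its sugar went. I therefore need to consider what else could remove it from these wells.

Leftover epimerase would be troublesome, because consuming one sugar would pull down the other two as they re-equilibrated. How much would have to remain? As an illustration, 1% of a 1 µM epimerase with a kcat/Km of 100,000 per molar per second could drain a non-substrate with a half-life as short as 12 minutes, well within your two hours. I cannot work out from the cutoff whether such traces get through. Limited experimental evidence indicates that they can, although not how commonly.

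The error needs both active epimerase and a transferase that consumes at least one sugar. It therefore never appears in your controls, which stay at equilibrium, but threatens exactly the wells with real hits, where one donor could be scored as three. It does not arise if the filtrate is inactive and nothing else interconverts the sugars.

I would not score falling peaks until each weekly filtrate has passed a challenge. Add an equimolar amount of fresh GDP-mannose, incubate for two hours under assay conditions without transferase, and compare with time zero. Use the batch only if neither L-sugar increases. Otherwise, remove the epimerase by chloroform extraction, check that the sugars are intact, and challenge it again.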